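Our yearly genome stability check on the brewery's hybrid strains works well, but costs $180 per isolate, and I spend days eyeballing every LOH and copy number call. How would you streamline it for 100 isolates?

I'd move to one multiplexed short-read run and review only changes from each strain's baseline. Assuming you're paying for individual sequencing now, plate-format extraction and reduced-volume tagmentation could bring you to roughly $40 to $70 per isolate. Get an outsourced quote too. Aim for 30x per parental subgenome, or more if you need to distinguish three copies from four.

Map to a combined parental reference for interspecies hybrids, and mask repeats and subtelomeres. Have one script calculate depth in 10 kb windows and allele fractions at a fixed set of trusted markers, then segment both and compare them with your master stock. Together they separate copy-neutral LOH from gains and losses.

As starting rules, accept LOH supported by at least ten consecutive markers and copy changes over about 30 kb. Leave shorter LOH runs uncounted unless confirmed, since they can be genotyping errors even at good depth, especially with only two or three markers. Send low-coverage samples for repeating, and inspect only borderline calls and changes affecting brewing genes such as MAL and FLO, which need separate attention because they map poorly. One genome plot per isolate should reduce review to hours.

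Before switching, downsample last year's reads and check that the script recovers the calls you trusted. Your strains may need a different marker cutoff, so check some tracts on either side of it by Sanger sequencing. If only aneuploidy and large LOH affect your decisions, try 5x to 10x with markers pooled in windows, which is cheaper but misses short tracts.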